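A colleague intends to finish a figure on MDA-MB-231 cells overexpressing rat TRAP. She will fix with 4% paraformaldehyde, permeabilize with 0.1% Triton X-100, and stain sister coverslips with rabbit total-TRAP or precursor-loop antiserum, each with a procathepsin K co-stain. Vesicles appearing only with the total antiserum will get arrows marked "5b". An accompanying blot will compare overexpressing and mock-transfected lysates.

The mock cells are on the blot but absent from the microscope plan. They carry a little precursor and no detectable 5b, yet under these conditions their procathepsin K-positive vesicles stain with the total antiserum and are missed by the loop antiserum. Her rule would put "5b" arrows on those cells too.

She should add mock coverslips, confirm their isoform content on a reducing blot, and stain both lines in one session with each antiserum at matched settings. To compare patterns, she can sum each z-stack, outline the cytoplasm, and calculate 100 × standard deviation / mean pixel intensity. This coefficient of variation rises as staining becomes more punctate. Higher values for total TRAP than for the loop in mock cells reveal the disagreement without detectable cleavage.

Strong 5b bands in the overexpressers won't rescue the arrows, because a lysate doesn't say which vesicles hold the fragments. I recommend adding the mock staining and labeling the arrows "total TRAP", with a provisional 5b label allowed only if adequately bright mocks lack the disagreement.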